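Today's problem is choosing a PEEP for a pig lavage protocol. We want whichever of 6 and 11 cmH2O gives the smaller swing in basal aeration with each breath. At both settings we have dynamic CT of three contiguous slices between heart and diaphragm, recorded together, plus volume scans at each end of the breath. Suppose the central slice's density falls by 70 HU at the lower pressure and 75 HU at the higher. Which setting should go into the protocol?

A lung imager would notice at once that the table never moved, although the lung did, possibly by different distances at the two pressures. Just above a pig's diaphragm, each millimetre towards the hila adds something like 3 HU. As the breath drives lung caudally, that denser tissue enters the image and cancels part of the fall. Both swings are probably too small, and unequal masking could reverse your ranking.

So work through each PEEP separately. Begin with the three slices taken during ongoing ventilation, because holding the breath recruits extra lung and may distort the gradient. Remove the big vessels and airways identically from each, as a little of either moves the average. Fit a line to inspiratory mean density against position. Its slope is g, positive when the cranial side is denser.

Next, warp the expiratory volume onto the inspiratory one by deformable registration, and look to see that the anatomy lines up. Average the slice's caudal movement to get d. Look at bands from ventral to dorsal too, since after lavage the middle third tends to travel furthest.

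Now take the observed change, inspiration minus expiration, and subtract g times d. Imagine g is 3 HU/mm at both settings, while d is 5 mm at the lower PEEP and 2 mm at the higher. Your −70 becomes −85, and your −75 becomes −81. The apparent winner has lost its lead.

Before acting on that, remember that this correction has no direct validation and that experience across laboratories is mixed. Use your own slope, and test whether tracked tissue and the fixed plane differ in your volume scans by the predicted amount. If they don't, a gap of 5 HU cannot settle the choice. Either way, your conclusion concerns this region, and the whole lung needs its own assessment.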